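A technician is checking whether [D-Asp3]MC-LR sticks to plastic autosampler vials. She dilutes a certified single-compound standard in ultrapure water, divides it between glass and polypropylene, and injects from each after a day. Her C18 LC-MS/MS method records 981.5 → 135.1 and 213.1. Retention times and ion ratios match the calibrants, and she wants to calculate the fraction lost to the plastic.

Use the 135.1 areas as usual. That signal is the sum of contributions from every coeluting compound with the same precursor and fragment. In extracts dominated by MC-LR, the sum can include isomers lacking an Adda backbone methyl, which calls for quantifying on 539.3 and qualifying on 375.2. These vials hold only a certified standard in pure water, so the sum has a single term. Area is therefore proportional to [D-Asp3]MC-LR within the linear range, and the loss relative to glass is 1 − (polypropylene area ÷ glass area).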